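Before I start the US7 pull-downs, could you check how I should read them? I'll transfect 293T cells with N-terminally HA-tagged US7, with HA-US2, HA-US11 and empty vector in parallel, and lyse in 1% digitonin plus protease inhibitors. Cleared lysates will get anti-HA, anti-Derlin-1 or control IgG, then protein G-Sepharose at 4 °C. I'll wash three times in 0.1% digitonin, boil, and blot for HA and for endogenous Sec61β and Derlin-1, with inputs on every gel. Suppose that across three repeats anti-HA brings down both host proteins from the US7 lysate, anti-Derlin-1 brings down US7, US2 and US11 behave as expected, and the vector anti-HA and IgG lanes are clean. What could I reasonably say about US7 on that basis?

I notice that Derlin-1 is tested in both directions, whereas Sec61β rests on the anti-HA pull-down alone. Your vector lane shows that the antibody and beads don't collect Sec61β, but it contains no tagged protein. Could the tag itself be responsible?

For that, a nine-residue peptide with no known affinity for the translocon would have to hold Sec61β through three washes. The geometry is also against it. An N-terminal tag on mature US7 sits in the ER lumen, while Sec61β is tail-anchored, with nearly all of its exposed sequence in the cytosol. And if US2 and US11 behave as expected, with Derlin-1 favouring US11, then proteins carrying the same tag are selecting different partners. I don't think the tag is a credible explanation, and I wouldn't retag US7 over it.

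The wording should reflect that digitonin preserves membrane assemblies, so co-precipitation can include proteins linked through a third partner. It also won't tell you whether both host proteins are in the same complex.

You could reasonably say that US7 expressed in 293T cells associates with endogenous Derlin-1 and Sec61β, with the Derlin-1 association confirmed reciprocally. That places it with components of the ER translocation and degradation machinery and is consistent with a role in ER-associated degradation. Whether US7 uses them to destroy a target is the next question, which depleting Derlin-1 would begin to answer.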